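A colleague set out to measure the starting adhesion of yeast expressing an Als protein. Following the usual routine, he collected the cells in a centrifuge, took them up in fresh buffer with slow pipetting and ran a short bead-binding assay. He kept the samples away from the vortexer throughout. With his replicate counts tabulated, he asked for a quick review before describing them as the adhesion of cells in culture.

The counts do not yet support that description. Als proteins respond to force, and pelleting followed by even slow resuspension can be enough to activate them. For Als5p, allow for an overestimate of roughly 70 percent. Other strains and spin settings are uncharacterized, so he should measure his own error.

He should grow fresh cells in a buffered medium suitable for the assay, such as synthetic medium with 50 mM MES at pH 5.5. He can then swirl lightly and pipette the culture slowly into the assay tubes, using a separate, discarded sample for density. Bead incubation should be fixed at about 170 rpm and last ten minutes at most, to limit activation during the measurement.

These never-centrifuged cells supply the value to report. Beside them, he should run his old routine with the culture's own medium replacing the buffer, in triplicate from at least two cultures. The ratio of handled to untouched binding isolates the effect of preparation. Any substitute, including a softer spin or a recovery period, must match the untouched cells before he relies on it.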